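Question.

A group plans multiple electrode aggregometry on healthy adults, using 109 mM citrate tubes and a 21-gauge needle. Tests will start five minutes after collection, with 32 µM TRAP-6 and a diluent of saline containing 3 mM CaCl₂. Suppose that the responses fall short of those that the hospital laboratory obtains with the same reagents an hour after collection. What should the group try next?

Model answer. A recipe has been transferred to material in a different state. Each option has conditions under which it works best, so the winner in one state can lose in another. In enzymatic tagging of accessible DNA, for example, extra heat weakens promoter signal in unfixed nuclei but strengthens it in fixed ones.

Here the states are fresh and rested blood. Trusting the rested-blood recipe would understate aggregation, and might put the blame on sound reagents.

The direction has to be learned, since its mechanism is unknown. Calcium improves the rested response, but at five minutes that response is about 30% depressed. With plain saline it is already full, and apparently higher. The group should therefore try 300 µL of warm 154 mM NaCl, without calcium, per 300 µL of blood. To confirm the choice, they should split samples from several donors and run both diluents at five and 30 minutes. Saline should lead early, and calcium later.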